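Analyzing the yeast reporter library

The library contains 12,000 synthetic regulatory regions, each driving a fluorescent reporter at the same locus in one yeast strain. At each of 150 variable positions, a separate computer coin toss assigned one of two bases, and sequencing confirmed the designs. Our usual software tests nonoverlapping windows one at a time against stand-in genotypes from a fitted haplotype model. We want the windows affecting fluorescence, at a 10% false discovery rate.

The coin tosses make the positions independent, so this library has no linkage.

1. Keep the usual hidden Markov model knockoffs and marginal p-values. That pairing can overshoot its target in linked genotypes, apparently because null windows pick up causal signal that their knockoffs miss. Here there are no such correlations to reproduce.
2. Run the filter at 10%. Independent positions are easy for the model to imitate, so switching to sequential regression is unnecessary.
3. Report the selected windows, taking one tenth of their number as a rough allowance for false discoveries.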